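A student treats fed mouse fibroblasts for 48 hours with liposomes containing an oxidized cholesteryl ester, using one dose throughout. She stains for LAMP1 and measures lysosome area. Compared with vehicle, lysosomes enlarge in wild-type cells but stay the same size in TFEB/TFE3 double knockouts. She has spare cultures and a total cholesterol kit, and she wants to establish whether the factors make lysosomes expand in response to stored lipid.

**1. Why can't she conclude that yet?**

The knockouts may have stored nothing. Such cells can take up less even in full medium, with weak dextran labeling and no detectable cholesterol gain. Reports are mixed, so she must test her own pair. Albumin uptake and receptor levels are unreliable substitutes for measuring the cargo.

**2. How should she set the doses?**

She should first measure cholesterol in washed cells across doses and times, including early points and higher knockout doses. Load equals treated minus matched-vehicle cholesterol, each per milligram of protein. After checking vehicle toxicity and imaging lysosomal delivery, she picks concentrations that give equal loads over the same duration, keeping her original dose for comparison.

**3. What would support her hypothesis?**

She remeasures load and fits area = genotype + load + genotype × load where loads overlap. Separate curves support a downstream role, especially if wild type shows nuclear translocation and target gene induction. One curve points to delivery, and no overlap leaves the question open.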